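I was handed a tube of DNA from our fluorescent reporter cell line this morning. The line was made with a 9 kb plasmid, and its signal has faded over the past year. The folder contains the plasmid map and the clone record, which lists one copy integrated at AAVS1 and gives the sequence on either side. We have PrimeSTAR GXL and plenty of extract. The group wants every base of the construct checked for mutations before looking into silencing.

Since every base matters, I need to think about where the primers will sit. Whatever they cover comes back as oligo sequence.

That becomes a problem on a free circle, where both primers must bind within the molecule I want to read. Back-to-back outward primers would hide about 50 bases. For a circle of this size I would use GXL with an inward pair spanning about 130 bp. Alongside the short product, that pair gives the full circle plus the overlap, with an internal copy of each binding site.

But the record says there is one integrated copy. A polymerase leaving the construct continues into the chromosome and never comes round again, so a close inward pair would give me only its short amplicon. I also have known sequence on both sides, where primers can bind without hiding anything I care about. Ordinary flanking PCR is right.

1. I will choose a primer in unique genomic sequence on each side, a couple of hundred bases beyond the junction and outside any homology arm, pointing toward the construct.
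2. I will calculate the expected sizes for the occupied allele and any unmodified allele.
3. I will amplify with the manufacturer's conditions for a genomic target of that length, including parental DNA and water as controls.
4. I will run a 0.7% gel and purify the band from the occupied allele. If the smaller allele dominates, I will amplify two overlapping halves, each anchored in one flank, so that each half reads across the other's internal primer site.
5. I will sequence the product, trim the primers, assemble it as a linear molecule and compare it with the expected insertion.
6. I will map the reads back and inspect substitutions, small indels and abrupt changes in depth.

Trimming the flanking primers removes only chromosomal sequence, so the group will get the entire construct.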